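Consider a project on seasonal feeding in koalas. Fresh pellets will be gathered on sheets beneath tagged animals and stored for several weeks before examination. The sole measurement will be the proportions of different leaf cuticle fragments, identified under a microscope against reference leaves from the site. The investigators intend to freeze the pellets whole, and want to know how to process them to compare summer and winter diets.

The right way to store a faecal sample depends on which part of it will be measured. When fresh koala pellets are destined for targeted SNP genotyping, freezing them untreated and shaving the surface later leaves about two thirds of loci uncalled. For that purpose, the pellet is shaken in lysis buffer and removed, and only the wash is frozen, leaving about a sixth uncalled.

In this project the measurement is microscopic. The evidence consists of plant fragments throughout the pellet, and the recovery of koala DNA has no bearing on it. Leaf cuticle withstands ordinary freezing or drying, so the standard procedure applies.

1. Collect pellets from each animal, keeping them free of leaf litter that could be mistaken for food. Record the animal, tree and date.
2. Freeze them whole in labelled containers. If no freezer is available, dry them thoroughly to prevent mould.
3. Prepare reference slides from the leaves of candidate food trees. Include both leaf surfaces, and both young and mature foliage, since their features can differ.
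4. Thaw or soften the pellets, break them up and mix the material, so that the subsample represents the whole.
5. Clear, rinse and mount the fragments by the laboratory's usual cuticle procedure, treating both seasons alike.
6. Scan the slides systematically, identifying fragments by their stomata and cell outlines. Use the same counting rule throughout, and record unidentified pieces separately.
7. For each sample, divide the count for each plant by the total number of identified fragments. Compare seasons with the animal as the unit of replication.

Plants differ in how recognisable they remain after digestion, so these proportions are an index of diet and not exact measures of intake. None of these steps would benefit from a lysis wash. The investigators should freeze the pellets whole, as they intended.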